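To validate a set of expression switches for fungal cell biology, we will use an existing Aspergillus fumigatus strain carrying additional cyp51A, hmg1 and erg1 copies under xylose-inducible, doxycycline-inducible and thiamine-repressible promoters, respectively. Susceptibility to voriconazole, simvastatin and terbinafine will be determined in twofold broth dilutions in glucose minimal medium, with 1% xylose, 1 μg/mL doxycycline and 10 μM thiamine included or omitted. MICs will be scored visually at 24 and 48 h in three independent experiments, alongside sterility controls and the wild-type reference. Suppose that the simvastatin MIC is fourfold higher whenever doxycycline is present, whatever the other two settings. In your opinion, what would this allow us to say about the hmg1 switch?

Simvastatin inhibits HMG-CoA reductase, so inducing an extra hmg1 copy should raise its MIC. Doxycycline could in principle alter susceptibility itself, but 1 μg/mL is far below the concentrations expected to disturb A. fumigatus, and the wild-type reference tested in the same media would expose such an effect. A shift of two dilutions, repeated across three experiments and all xylose and thiamine settings, also exceeds ordinary scoring variation.

The result would support the conclusion that the hmg1 switch works. Doxycycline induces enough functional Hmg1 to raise the simvastatin MIC fourfold, and, at the resolution of this assay, it does so independently of the other two switches.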